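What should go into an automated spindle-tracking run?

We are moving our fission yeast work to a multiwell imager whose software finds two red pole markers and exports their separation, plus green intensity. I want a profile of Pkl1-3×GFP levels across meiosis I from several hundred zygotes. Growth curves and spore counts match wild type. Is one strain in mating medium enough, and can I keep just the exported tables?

Add wells with untagged Pkl1, label tubulin in both strains, and keep the images. A motor fusion that passes growth and sporulation tests can still be partly defective in meiosis I, because abnormal spindles often complete division. For this construct, expect an extended metaphase with reduced spindle length, followed by microtubule protrusions in most or all zygotes. Your pole tracker cannot see protrusions, and hundreds of cells would only give a precise profile of impaired spindles.

Give each strain a rich-medium well and a mating-medium well. In the latter, track mitotic cells as well as zygotes to isolate what the medium contributes. Acquire stacks sixty seconds apart for three to four hours, retaining frames through disassembly.

Have the software compare duration, length and velocity separately for assembly, metaphase and anaphase, and inspect for protrusions yourself.

Report intensity only from phases matching the control, most likely the frame one minute before the plateau. Use summed, background-subtracted GFP over tubulin, and flag that native amounts may differ. A full profile needs confirmation with another validated tag.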